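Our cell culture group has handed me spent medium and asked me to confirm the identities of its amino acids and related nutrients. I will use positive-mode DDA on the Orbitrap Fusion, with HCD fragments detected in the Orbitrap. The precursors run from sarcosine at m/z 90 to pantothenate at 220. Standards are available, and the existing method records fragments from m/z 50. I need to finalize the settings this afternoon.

A low first mass can cause trouble on a Fusion when needed ions exceed about five times its value. With a start of 50, that means precursors above roughly m/z 250, and for a broad metabolite method I would move to about 85 and gather the small fragments separately. My heaviest precursor is 220, however, and these singly charged ions cannot produce fragments above their own m/z. The existing setting is appropriate, so I will proceed normally.

I begin by leaving the first mass fixed at 50. Its estimated reach of 250 covers even intact pantothenate.

Next I check the bottom of the range. Proline gives a fragment at 70, valine at 72, and lysine and glutamine at 84. Moving to 85 would discard all of these for no expected benefit. As things stand they are included, and I need neither a second injection nor a special scan for large compounds.

Then I run my routine standards, choosing valine, phenylalanine and pantothenate to span the masses. The fivefold figure is approximate and results from other labs are mixed, so I will also acquire them from 70 and 85 with the same collision energy and ion filling. Comparing absolute intensities of pantothenate's precursor and largest fragments will show whether our instrument loses anything I need. I expect to stay at 50.

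After that I set the energy, starting from stepped normalized values of 10, 30 and 50%. A precursor surviving at 15–45% of the base peak usually signals a useful spectrum. If one disappears in this mass range, I can reasonably suspect too much energy and lower it.

Finally, I compare sample and reference spectra head-to-tail across the masses they share, looking at tryptophan and pantothenate individually as the heavier members. Once those spectra and the retention times agree with the standards, I can queue the remaining medium samples.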